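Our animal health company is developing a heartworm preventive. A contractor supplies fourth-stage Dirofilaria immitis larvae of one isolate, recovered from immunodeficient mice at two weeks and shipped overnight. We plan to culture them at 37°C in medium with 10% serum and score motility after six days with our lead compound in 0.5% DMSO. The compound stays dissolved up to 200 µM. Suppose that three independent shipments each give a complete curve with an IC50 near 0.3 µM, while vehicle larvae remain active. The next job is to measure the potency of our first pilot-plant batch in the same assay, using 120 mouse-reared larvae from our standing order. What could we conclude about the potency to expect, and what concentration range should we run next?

Can I carry 0.3 µM forward? Three independent shipments gave complete curves that agree, and active vehicle larvae argue against culture decline or DMSO explaining the effect. That is a sound basis for predicting the same assay.

Does rearing in mice undermine it? Such larvae might differ in sensitivity from those in dogs, and other isolates might differ too. That limits claims about protection, but the next test uses the same supply, so it does not alter this prediction. Serum binding likewise applies to both old and new measurements.

Could solubility distort the result? The limit is 200/0.3, nearly 700 times the IC50, so precipitation is not a concern and there is no reason to test that high.

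Could the pilot batch itself differ? It could, through purity or salt content, which is why it is being measured. Even material only 80% active would shift the apparent IC50 merely to 0.3/0.8, about 0.38 µM. A threefold series spanning 27-fold either side covers that and much larger surprises, although motility scoring probably would not resolve so small a change.

Are there enough larvae? Seven concentrations plus vehicle allow 120/8, or 15 larvae each, in three wells of five. That should locate the midpoint well enough to reveal a severalfold loss of potency.

So what would I run? I would test 0.011, 0.033, 0.1, 0.3, 0.9, 2.7 and 8.1 µM plus vehicle, all at 0.5% DMSO, under the unchanged six-day conditions. I expect an IC50 near 0.3 µM, probably within two- to threefold, and I am confident that this range will bracket it if the batch is the intended compound.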